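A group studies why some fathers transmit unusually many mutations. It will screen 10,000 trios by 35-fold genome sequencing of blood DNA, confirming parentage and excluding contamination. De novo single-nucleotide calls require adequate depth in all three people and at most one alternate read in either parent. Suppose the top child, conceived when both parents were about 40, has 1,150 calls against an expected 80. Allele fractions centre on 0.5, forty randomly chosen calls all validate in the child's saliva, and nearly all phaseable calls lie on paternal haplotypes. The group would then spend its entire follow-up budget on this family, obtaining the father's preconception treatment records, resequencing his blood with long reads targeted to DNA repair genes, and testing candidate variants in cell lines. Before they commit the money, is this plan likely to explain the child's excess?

The child almost certainly carries these variants. Forty successful validations exclude sequencing error as the main explanation, while allele fractions near 0.5 and presence in saliva argue against a clone confined to the child's blood. Parentage and contamination have been checked, and parental age cannot account for a fourteenfold excess. Phasing then places the variants on chromosomes received from the father.

The evidence that they are new mutations is thinner, because it rests on their absence from his blood. If a dominant blood clone had lost one haplotype over a chromosomal segment, ordinary variants on that haplotype would vanish from his sequence while remaining in his sperm. Wherever the child inherited one and the mother lacked it, the pipeline would report a de novo mutation. Such calls would be heterozygous, present in saliva and paternal, exactly as observed. Copy-neutral loss of heterozygosity would preserve depth, and genome-wide parentage testing would still pass.

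Several megabases could supply a thousand such calls. The clone would have to account for nearly all his blood cells to pass the one-read filter, which is rare. But this family is the most extreme of 10,000, and the screen selects for rare artefacts as efficiently as for rare biology. In that event, the father would have transmitted a normal number of mutations. Resequencing repair genes from the same blood would yield incidental candidates, and a history of chemotherapy could mislead further, since it also favours blood clones.

True hypermutation remains credible, and the stated facts do not settle which explanation is likelier. The existing data can separate them at almost no cost. New mutations should be scattered across the genome and mostly absent from population databases, whereas hidden inherited variants should be largely known polymorphisms concentrated where the father's blood lacks heterozygosity.

The money should wait until the calls have been mapped and checked against population frequencies. Dispersed, novel calls would justify the proposed follow-up, though without guaranteeing a cause. A block of common variants would explain the excess without it.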